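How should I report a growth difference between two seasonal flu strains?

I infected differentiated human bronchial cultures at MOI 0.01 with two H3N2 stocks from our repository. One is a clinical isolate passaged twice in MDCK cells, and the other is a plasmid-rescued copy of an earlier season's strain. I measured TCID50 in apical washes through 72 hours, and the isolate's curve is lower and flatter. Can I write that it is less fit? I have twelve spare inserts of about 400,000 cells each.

Use those inserts before making the claim. A passaged stock can carry defective interfering particles, which TCID50 does not count. They compete with intact virus and can trigger interferon, so an isolate can trail at 0.01 yet keep pace at 0.001.

Ideally you would run 0.001, 0.01 and 0.1 together. With twelve inserts, test both strains in triplicate at 0.001 and 0.1, meaning 400 and 40,000 infectious units. Make 0.001 your primary comparison in advance. If it fails to infect every insert, repeat it about threefold higher for both strains.

Look for a strain-by-dose interaction in log titers, accounting for repeated washes. If the isolate trails at both doses before the plateau, your claim has support. If it trails only at 0.1, especially with a lower peak than its own low-dose curve, the stock is the likely cause. Assay defective genomes and repeat both doses with an independently prepared stock to see whether the deficit goes away.

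The 0.001 starting point rests on little evidence, and interference begins at different doses in different stocks.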